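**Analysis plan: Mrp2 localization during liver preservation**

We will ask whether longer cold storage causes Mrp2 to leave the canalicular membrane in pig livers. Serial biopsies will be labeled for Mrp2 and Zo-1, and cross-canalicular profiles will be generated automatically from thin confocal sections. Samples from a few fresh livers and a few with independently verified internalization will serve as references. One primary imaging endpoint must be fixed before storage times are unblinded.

Our first candidate will be Mrp2 at the Zo-1 peaks divided by nearby cytoplasmic Mrp2, using each image's 20–30 best profiles by Zo-1 symmetry and valley depth. For Bsep in duct-ligated rats, this ratio outperforms center-based scores, which presumably confound open lumen with transporter loss.

Since our species, transporter and trigger all differ, we will also calculate center/cytoplasm and whole-profile variance on the same reference profiles. The primary endpoint will be the measure that best separates verified internalization from fresh tissue while showing agreement among the fresh livers.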